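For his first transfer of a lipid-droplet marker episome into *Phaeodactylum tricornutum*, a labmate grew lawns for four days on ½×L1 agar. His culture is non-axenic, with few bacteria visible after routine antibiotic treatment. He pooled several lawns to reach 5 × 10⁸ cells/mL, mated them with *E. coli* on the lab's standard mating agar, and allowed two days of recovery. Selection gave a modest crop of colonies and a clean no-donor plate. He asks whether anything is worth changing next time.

The four days of growth took place on agar without LB. That looks sensible for a photosynthetic organism sharing its culture with bacteria, but it costs him twice. With 5% LB he could expect about double the diatoms per lawn, and then about double the exconjugants from the same cell number. Pooling extra lawns makes up only the first loss. Why the cells mate more productively is unknown, though altered physiology is plausible.

For a litre, he should combine 10 g agar autoclaved in 450 mL water with 500 mL sterile L1 and 50 mL LB at 50°C. This serves for both growth and mating. He should grow the lawns for four days under lights at 18°C, look for bacterial overgrowth under the microscope, and keep his density and recovery time as they are.

A light bacterial background is acceptable. If it becomes heavy, he should reduce it first. As the evidence covers only one strain, he can check the gain by mating equal numbers of cells from each agar with one donor batch.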